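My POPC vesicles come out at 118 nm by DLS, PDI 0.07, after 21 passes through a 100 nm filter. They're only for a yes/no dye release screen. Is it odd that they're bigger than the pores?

No, that's normal. POPC extruded through 100 nm pores commonly comes out at around 110 to 130 nm by DLS, and a PDI of 0.07 indicates a nicely narrow population.

Fluid vesicles deform as they squeeze through the pores, so they can be a little wider than the pore once they relax. DLS also reports an intensity-weighted hydrodynamic diameter, which favours the larger vesicles because they scatter much more light. More passes would change very little, so use these as they are.

For the screen, remove the free dye if you haven't already, and match the osmolarity of the outside buffer to the dye solution inside. Keep the lipid concentration the same in every well, with buffer alone for zero release and 0.1% Triton X-100 for complete release. Store the vesicles in the dark at 4°C without freezing, and check that the baseline is still low on each day you use them.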